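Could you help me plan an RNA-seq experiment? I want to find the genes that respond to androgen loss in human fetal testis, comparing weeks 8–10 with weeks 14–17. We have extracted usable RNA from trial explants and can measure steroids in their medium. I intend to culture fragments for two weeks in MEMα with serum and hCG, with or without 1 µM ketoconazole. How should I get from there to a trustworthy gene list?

Expression differences caused by androgen loss arise only after the drug has lowered steroid production in the fragment. Ketoconazole blocks that production partially, and hCG stimulation may make up the shortfall. With your recipe, you could sequence tissue that was never deficient and wrongly call its genes androgen independent.

1. Most importantly, remove hCG from the common medium and add no LH. Use MEMα containing 10% fetal bovine serum, 2 mM each of glutamine and pyruvate, and 1× each of insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin. Even your older tissue should secrete enough testosterone to reveal inhibition.
2. Allocate fragments from each donor to vehicle or 1 µM ketoconazole. Reserve others for 1 IU/mL hCG alone, as a response check, and for 1 µM flutamide. Keep DMSO at 0.1% throughout.
3. Grow 1 mm³ pieces in 40 µL hanging drops for 14 days. Change all medium every 48 hours, combining each piece's collections. This gives enough assay volume but loses timing.
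4. Before making libraries, quantify testosterone and androstenedione by LC-MS/MS. Compute percentage suppression as 100 × (1 − treated/same-donor vehicle mean), with paired tests in each age group.
5. If suppression is poor, pause for a dose series with cord histology, cleaved PARP and BrdU. Jumping to 10 µM risks structural damage.
6. Assay secreted INSL3, AMH and inhibin B for functional changes that staining can miss.
7. Sequence once suppression is confirmed, pairing by donor. Changes shared with flutamide, a receptor blocker, are your strongest candidates.

Expect older tissue to be suppressed only about half as strongly, so a shorter gene list there does not prove insensitivity. Experience varies among laboratories, and support for masking is slim. You can check it by crossing vehicle and ketoconazole with the presence and absence of hCG, which you should do before ever restoring it to the medium.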